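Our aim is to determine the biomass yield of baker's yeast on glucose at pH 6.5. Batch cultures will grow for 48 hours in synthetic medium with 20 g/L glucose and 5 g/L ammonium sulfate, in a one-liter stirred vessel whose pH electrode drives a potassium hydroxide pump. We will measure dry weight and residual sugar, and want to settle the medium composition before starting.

Each ammonium ion built into biomass leaves roughly one proton in the broth. In an untitrated flask those protons accumulate, and because heavy buffering near neutrality delays growth, one would supply part of the nitrogen as urea and buffer lightly.

Here, the electrode triggers hydroxide addition as acid appears. Protons released minus protons neutralized is therefore about zero, and pH stays at the setpoint. Keep the usual ammonium sulfate medium. Calibrate the electrode, set 6.5 and record the added volume. Calculate yield as grams of dry biomass formed divided by grams of glucose consumed.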